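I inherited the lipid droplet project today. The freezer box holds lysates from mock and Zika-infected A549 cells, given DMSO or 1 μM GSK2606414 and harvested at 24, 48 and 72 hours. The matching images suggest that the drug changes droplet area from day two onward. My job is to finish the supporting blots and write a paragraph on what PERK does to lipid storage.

Before crediting PERK, I need to see IRE1α. In this model the drug can partly lower its phosphorylation at 48 and 72 hours despite sparing it at 24. ATF4 and spliced XBP1 won't tell me, since they fade while the sensors remain phosphorylated. The evidence is thin, so I'll blot PERK, phospho-IRE1α and total IRE1α from every harvest and compare phospho-to-total ratios against DMSO. If IRE1α drops, I'll titrate, without expecting a selective dose. Failing that, I'll report both sensors as affected and check the droplets after PERK knockdown.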